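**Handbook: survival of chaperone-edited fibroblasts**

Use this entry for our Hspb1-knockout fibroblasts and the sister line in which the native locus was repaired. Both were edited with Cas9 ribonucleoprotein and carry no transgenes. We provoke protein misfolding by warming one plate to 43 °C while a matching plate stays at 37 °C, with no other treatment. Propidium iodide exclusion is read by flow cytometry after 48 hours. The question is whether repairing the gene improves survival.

1. Divide each line's heated viable fraction by its own 37 °C value, because this accounts for baseline death.

2. Keep that reference without adding expression controls. Ratios can conceal rescue when control cells must overexpress a supposedly harmless protein that selectively kills the knockout. Our reference cells are untreated and express nothing introduced, so that burden is absent.

3. Compare the ratios across independent repeats, keeping the raw values alongside to show baseline health. Consistently higher ratios in the repaired line indicate protection from heat.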